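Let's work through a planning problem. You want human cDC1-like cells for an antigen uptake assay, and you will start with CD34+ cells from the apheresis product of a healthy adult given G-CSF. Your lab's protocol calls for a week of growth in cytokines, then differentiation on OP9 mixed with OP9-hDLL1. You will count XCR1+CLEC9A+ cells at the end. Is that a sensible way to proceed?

A hasty answer would wrongly discard the expansion week just because the donor is an adult. It is progenitors from non-mobilized adult blood that fail to expand without feeders. For those, you would plate directly on human marrow stromal cells plus OP9-hDLL1, checking the gain against OP9 cultures from the same donors, since labs disagree about it. But our donor gets G-CSF, so this blood is mobilized, and the established routine remains the right starting point. Expand the cells, move them onto OP9/OP9-hDLL1, and count them as planned.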